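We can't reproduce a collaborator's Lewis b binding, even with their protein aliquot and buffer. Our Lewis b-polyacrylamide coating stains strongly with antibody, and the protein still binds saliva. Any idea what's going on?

My best bet is that your Lewis b conjugate differs from theirs in a way that matters to the protein but not the antibody, so first ask which carrier they used. A protein can bind Lewis b on albumin yet miss it on polyacrylamide. The staining shows that the epitope is on the plate, but not that your protein can reach it. Saliva binding suggests that the protein and detection work, but saliva carries many other ligands. I'd consider these causes, in order:

1. The glycan or its presentation differs. Polyacrylamide conjugates often carry just the tetrasaccharide on a short spacer, whereas albumin conjugates often carry the hexasaccharide, and some proteins need that extra length. Ask for their supplier, lot, linker and loading, and coat a Lewis b hexasaccharide-HSA conjugate beside yours, both at 10 µg/ml. Neither carrier is always better.

2. The surface density is too low. A good antibody can stain a coating too sparse for a weak, multivalent binder. Match their plate type and coat at 1, 5 and 20 µg/ml overnight, or capture biotinylated polymer on streptavidin.

3. Your handling loses weak binding. Copy their blocker, temperature and washes, and avoid milk, whose glycans can compete. Try protein at up to 20 to 50 µg/ml with three quick manual washes, and also at 4 °C, which can reveal weak binding. If it is tagged, precomplex it with the detection antibody for 30 minutes.

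4. Their signal comes from something other than Lewis b, such as the carrier or a contaminating glycan. Ask whether they ran a carrier-only control and soluble competition.

The quickest test is to get some of their conjugate and a few uncoated plates, then run both conjugates on both plate types, with saliva and carrier-only controls. If binding follows the conjugate, it is the first or fourth cause, and if it follows the plate, it is coating. If everything but saliva fails, look at handling and send them your conjugate to test. If only one carrier gives specific binding, report both results and call the binding presentation-dependent.

While you wait, preincubate the protein with 1 to 5 mM lacto-N-difucohexaose I and test it on saliva, using lacto-N-tetraose as the control. Selective inhibition supports Lewis b recognition regardless of your coating. If the labs still disagree, a glycan array is the best next step.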